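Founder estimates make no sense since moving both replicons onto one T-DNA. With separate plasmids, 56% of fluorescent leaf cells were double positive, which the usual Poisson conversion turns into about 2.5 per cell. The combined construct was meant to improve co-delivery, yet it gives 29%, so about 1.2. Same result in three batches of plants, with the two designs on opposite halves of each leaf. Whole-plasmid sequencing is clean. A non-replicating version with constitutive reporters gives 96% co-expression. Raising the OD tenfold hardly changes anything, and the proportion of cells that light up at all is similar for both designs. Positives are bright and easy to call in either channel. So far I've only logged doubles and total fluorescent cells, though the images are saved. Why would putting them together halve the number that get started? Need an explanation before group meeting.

It probably hasn't halved. My best bet is that one replicon now starts much more often than the other, since sharing a T-DNA equalises delivery but not necessarily founding. The usual conversion assumes equal, independent colours, so it reads any imbalance as fewer founders and gives only a lower bound. A total of 2.5 split about 6:1 gives your 29% doubles with the same proportion of cells lit. A real drop to 1.2 should cut lit cells from about 92% to 70% of those susceptible, which you haven't seen.

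You can test this before group meeting by rescoring the saved images for green-only and red-only cells in both designs. Imbalance predicts roughly 67% of fluorescent cells with one colour alone and 4% with the other, whereas the balanced model predicts about 35% each. Then estimate each colour separately for each batch and dose. Green founders are -ln(1 - doubles/all red cells), red founders are -ln(1 - doubles/all green cells), and the total is their sum. Bootstrap whole leaves for intervals, and score plenty of cells, because the rarer single-colour class limits precision. This still assumes independence and no spread between cells, so check whether the totals agree across designs and ODs.

Your 96% control and flat OD response argue against delivery being limiting, and point to release or establishment. Why linkage would favour one replicon is uncertain. Neighbouring sequence, transcriptional read-through or a shared origin could do it, all with a perfectly correct plasmid. If it is skewed, swap the replicons' positions and see whether the weak colour switches. If it does, give each its own complete origin repeats with a spacer between them, and try reversing one.

If the singles are balanced instead, the likelier explanation is that the linked replicons interfere, with release of one disrupting the other or the first to start taking over. That breaks independence, so 1.2 still wouldn't be a reliable count. Test it by disabling one replicon's origin and seeing whether the other colour recovers.

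For the meeting, I'd say that co-expression reproducibly fell, but a fall in founders hasn't been shown. If the corrected totals agree, either design works for counting, provided you report the colour share alongside the total. If co-expression is the goal, put both cassettes within one replicon.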